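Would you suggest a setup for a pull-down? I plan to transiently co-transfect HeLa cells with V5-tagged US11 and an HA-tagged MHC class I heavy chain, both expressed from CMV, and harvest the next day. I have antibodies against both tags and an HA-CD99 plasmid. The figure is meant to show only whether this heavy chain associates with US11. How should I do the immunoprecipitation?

A hurried pull-down could mistake nonspecific sticking for association, so spend your effort on controls. Your CMV plasmids are suitable.

Strong substrate expression causes trouble when the question is degradation, because CMV-driven class I can remain stable in HeLa while US11 binds it. Your figure asks only about association, so you have no need to dilute the substrate or change its promoter.

1. Transfect US11 with the heavy chain, US11 with HA-CD99, and US11 alone, using your normal doses and equal total DNA.

2. Lyse the cells on ice in a mild detergent, such as 1% digitonin, with protease inhibitors. Clear the lysates and save some input.

3. Capture with anti-HA beads, wash in mild detergent, and elute.

4. Blot inputs and eluates for V5 and HA, checking that US11 is comparably expressed.

Go ahead with the existing vectors. If US11 comes down with the heavy chain clearly above both controls, report that they associate, and make no claim about degradation.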